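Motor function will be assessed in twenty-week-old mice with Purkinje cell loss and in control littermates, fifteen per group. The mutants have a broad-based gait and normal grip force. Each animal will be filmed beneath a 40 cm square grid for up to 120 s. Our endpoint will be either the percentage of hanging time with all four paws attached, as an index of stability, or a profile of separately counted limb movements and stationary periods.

The first endpoint awards its highest mark for doing nothing. Any measure of that kind can confuse security with an inability to move safely, probably because only a proficient subject can afford to leave its most supported position.

Your mutants have the strength to hold still on four paws, and could score close to 100%. Controls that climb about would lose credit with every step and every spell on their forelimbs. The index could then declare the mice with Purkinje cell loss the more stable group, and latency might be too near the cutoff to expose the mistake.

Please adopt the profile, and state how it will be read. Hindlimb releases, with the forepaws still holding, should provisionally count towards better function and never enter an error total. More immobility should count as worse. Ataxic pauses typically average less than 3 s, so begin with a minimum near 1 s and fix it using coded pilot videos. A blinded observer should list missed grasps and grip loss leading directly to a fall separately. As this interpretation rests on one model at one age, add beam walking and calculate Spearman correlations within each genotype. Releases should accompany fewer missteps if the interpretation holds in your line.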